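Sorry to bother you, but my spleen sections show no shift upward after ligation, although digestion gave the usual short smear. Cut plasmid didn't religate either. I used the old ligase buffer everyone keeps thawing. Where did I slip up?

The old buffer is the likeliest culprit. T4 ligase needs ATP, and both ATP and DTT deteriorate with repeated thawing. Since the plasmid failed too, your sections are probably fine.

To confirm, take about 200 ng per reaction of purified, singly cut plasmid with sticky ends that haven't been dephosphorylated. Ligate for 30 minutes at room temperature, comparing old buffer, fresh buffer, and fresh buffer with new ligase. Heat with SDS loading dye at 65°C for 10 minutes and run beside unligated plasmid.

- If fresh buffer restores ligation, discard the old tube. Adding fresh ATP to 1 mM often works as a stopgap.
- If only the new ligase works, replace the enzyme.
- If all three work, suspect carryover of active restriction enzyme, salt, EDTA or SDS in the original reactions, and wash more thoroughly before ligating.

Any sections that are still crosslinked and have been kept cold can probably be rescued. Wash them twice in fresh 1x ligase buffer and ligate again for four hours at room temperature or overnight at 16°C. If they still don't shift while the plasmid does, check your fill-in step, if you use one.

When you open the new buffer, dissolve any white precipitate completely and freeze your own single-use aliquots.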